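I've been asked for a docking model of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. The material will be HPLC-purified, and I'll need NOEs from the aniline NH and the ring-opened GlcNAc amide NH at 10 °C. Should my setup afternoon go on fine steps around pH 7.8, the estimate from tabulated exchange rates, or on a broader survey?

Leftover free label would be the obvious concern, but the purification deals with that. What bothers me is letting figures from other compounds decide where I look. They will always recommend what suited those compounds, and a narrow search can't reveal a distant optimum. Behavioural pharmacologists face this when they choose doses in female mice that have never bred, and so discard a dose that would reduce marble burying in mothers separated from their pups.

The tables are my unbred mice, and the discarded dose is everything above pH 9. I could polish a mediocre condition and leave the model short of restraints.

No analogy would give me the number, but this conjugate's reported optimum is 9.4, with the amide still contributing. It probably tolerates base better than tabulated amides do. So I'll take the broad survey, recording 1D spectra at 10 °C from pH 6 to 10, most densely above 8.5. The NOESY goes wherever the weaker NH is strongest. I'll use the resulting ensemble for docking at neutral pH only if proton and carbon shifts agree with those at pH 6.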